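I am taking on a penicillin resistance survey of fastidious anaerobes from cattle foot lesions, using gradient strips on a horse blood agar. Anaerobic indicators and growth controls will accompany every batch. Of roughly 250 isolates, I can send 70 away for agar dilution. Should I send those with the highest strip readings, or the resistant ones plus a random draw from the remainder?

Oxygen leaks are the first thing people ask about, and the indicators and controls will expose those.

The real choice is which of a test's answers get audited. An audit concentrated on alarming answers can remove false alarms, but cannot measure how much was missed elsewhere. Sending only my highest readings could thus leave resistant isolates uncounted while letting me call the survey confirmed.

Misses are the error to look for. On supplemented Brucella agar, strips can give falsely low penicillin minimum inhibitory concentrations for fastidious anaerobes and Capnocytophaga, probably understating resistance. The cause is unidentified, so for my medium and cattle isolates this remains a suspicion.

I will take the second option, reserving most places for randomly drawn susceptible isolates and keeping one breakpoint throughout. Nearly all should stay susceptible if the strips work. I will apply the fraction that proves resistant to the whole susceptible group, and add that to the confirmed cases before describing resistance as uncommon.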